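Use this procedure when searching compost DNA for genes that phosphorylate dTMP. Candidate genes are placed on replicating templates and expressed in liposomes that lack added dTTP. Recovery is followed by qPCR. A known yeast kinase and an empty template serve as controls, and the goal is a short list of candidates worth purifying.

1. Include 30 mol% cholesterol initially. Membranes that permit good replication may still release charged nucleotides, rewarding useless inserts in other liposomes.

2. Encapsulate each control separately to exclude shared occupancy.

3. Incubate them individually and combined equally after the final thaw, with DNase outside. Individual tubes cannot reveal feeding.

4. Compare final-to-initial copy ratios. Extra empty-template amplification in the combination signals cross-feeding.

5. Replicate with and without cholesterol, because its benefit is partial and sparsely tested. Use whichever membrane most favors the yeast gene in the combination while returning enough DNA.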